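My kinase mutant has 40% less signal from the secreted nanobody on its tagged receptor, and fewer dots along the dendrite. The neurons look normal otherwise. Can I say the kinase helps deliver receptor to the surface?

Not yet. Continuously secreted nanobody enters with the receptor and can build an internal pool that outshines the surface. A dimmer neuron with fewer dots could therefore mean reduced endocytosis, even with normal or higher surface levels. I would check these in order.

1. Find out which pool supplies your signal, since this may differ between receptors. In wild type, compare summed punctate and diffuse fluorescence, and check dots for overlap with RAB-5 and RAB-7. If endosomes dominate, suspect reduced uptake and test whether losing the clathrin adaptor AP-2 mimics your mutant. Dimmer dots also drop below a fixed threshold, so measure intensity and dots per micron separately.
2. There may be less receptor overall. Measure a direct, ideally endogenous, fluorescent tag in the cell body, dendrite and axon, or use a western blot. If total receptor also falls by about 40%, look at expression or stability first. A lower ratio of nanobody to total receptor supports a trafficking change, in either delivery or uptake.
3. There may be less nanobody available, since the kinase could affect its production or secretion. Compare coelomocyte brightness as a rough check, and label an unrelated surface protein carrying the same tag. If that falls too, the effect is not specific to your receptor.
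4. Receptor may arrive normally but be removed faster or recycled poorly. Block endocytosis briefly, for example with temperature-sensitive dynamin, and verify the block. Use a surface-selective readout such as an extracellular pHluorin tag, because the block itself can dim the nanobody signal. If surface levels start low, recovery toward similarly treated wild type favors excess removal, whereas a persistent gap fits poor delivery.

Start with the two pools, total receptor and the coelomocytes, which you may be able to image in one session. Use about 20 stage-matched animals per genotype on each of three days, with identical settings and blind scoring.

To test delivery more directly, induce a pulse of pHluorin-tagged receptor and follow its appearance at the surface. Slower appearance despite equal synthesis, with receptor backing up in the cell body (seen with a cytoplasmic red tag), would be good evidence. Neuron-specific rescue with wild-type and kinase-dead versions would show where the kinase acts and whether its activity matters.

For now, I would write, "Nanobody labeling of the receptor, which includes surface and internalized pools, was reduced by 40% in the kinase mutant, with fewer dendritic puncta."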